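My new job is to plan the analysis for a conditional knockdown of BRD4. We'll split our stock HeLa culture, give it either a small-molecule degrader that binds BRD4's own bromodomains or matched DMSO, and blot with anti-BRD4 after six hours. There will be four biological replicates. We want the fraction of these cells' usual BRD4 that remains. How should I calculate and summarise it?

I'd be treating the uninduced arm of a knockdown as normal, and that isn't always safe. Where a gene must be edited to make it controllable, the edit can move its baseline. An HA-glmS insertion in Plasmodium can raise it enough that an impressive knockdown leaves nearly parental levels.

For that to happen, though, something has to have been inserted. This degrader grips the protein as the cells already make it. There's no cassette and no derived clone, so my DMSO arm is the parental line.

The ordinary calculation will do. I'll normalise each band to total protein, divide treated by DMSO within each replicate, and report the geometric mean of the four ratios, with its confidence interval, as the fraction of usual BRD4 remaining.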